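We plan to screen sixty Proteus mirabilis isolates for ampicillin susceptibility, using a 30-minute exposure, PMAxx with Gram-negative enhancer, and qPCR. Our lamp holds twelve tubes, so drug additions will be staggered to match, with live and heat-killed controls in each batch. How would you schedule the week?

Queuing at the lamp might have lengthened some exposures, but your staggering prevents that.

The larger issue is that the drug may influence how survival gets reported. A proxy misleads whenever treatment changes it by a separate route. Soil given sugar can release less carbon dioxide from its own organic matter yet more nitrogen, possibly because microbes switch what they respire while decay continues. Your proxy is dye exclusion, and if stressed survivors lose it, you will undercount resistance all week.

In E. coli, enhancer after ampicillin can silence resistant cells while live and heat-killed controls look normal, whereas tetracycline requires enhancer. For Proteus this is only a suspicion, so reserve the first day to test it. Stain ampicillin-exposed resistant and susceptible Proteus with 25 µM PMAxx, with and without 1× enhancer. Book the screen once a condition suppresses only the susceptible strain, allow space for both exposed controls in each batch, and repeat the pilot for any new drug.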